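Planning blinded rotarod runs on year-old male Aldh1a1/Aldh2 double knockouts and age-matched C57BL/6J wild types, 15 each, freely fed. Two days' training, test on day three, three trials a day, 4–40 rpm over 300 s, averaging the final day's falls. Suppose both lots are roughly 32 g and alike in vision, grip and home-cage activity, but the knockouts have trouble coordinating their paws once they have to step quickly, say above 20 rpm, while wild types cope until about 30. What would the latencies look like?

Let's turn speed into time. The rod gains 36 rpm over 300 s, or 0.12 rpm each second. Starting at 4 rpm, we reach 20 rpm at about 133 s and 30 rpm at about 217 s. On a typical 3 cm rod, those are surface speeds of roughly 3 and 5 cm/s. Both limits fall comfortably inside the ramp, so the 300 s ceiling shouldn't compress the difference.

Could weight or grip set the fall time instead? Heavier or weaker mice can fall sooner, but we would need a substantial mismatch to rival a gap of over 80 s. With both groups near 32 g and alike in grip, that explanation drops out.

We should also ask whether losing coordination means falling promptly. A mouse may scramble or cling for a turn, but one revolution takes only 3 s at 20 rpm and 2 s at 30 rpm. Knockouts would need about 35 extra revolutions to close the gap, which is implausible with equal grip. Ending a trial at a fall or the first full passive rotation covers the occasional persistent clinger.

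So we expect final-day means of roughly 130–145 s for knockouts and 215–225 s for wild types, with individuals scattered around those values. Both groups should look competent for the first two minutes, after which the knockouts start dropping off, averaging about 80–85 s earlier, or nearly 40% shorter latency.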